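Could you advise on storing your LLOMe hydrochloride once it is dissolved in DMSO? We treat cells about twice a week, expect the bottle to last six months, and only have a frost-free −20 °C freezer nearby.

Split it into single-use aliquots, about 60 for six months, because repeated thawing lets in moisture that hydrolyses the ester. A 250 to 500 mM stock in anhydrous DMSO keeps the solvent at 0.4% or less for a 1 mM treatment.

Frost-free freezers warm periodically, so I wouldn't trust yours for six months. Keep most aliquots in any −80 °C freezer you can borrow, and bring over a month's supply at a time. Use screw-cap tubes with desiccant, inside an insulated box at the back.

Without −80 °C access, store the powder desiccated and dissolve a small batch monthly, letting the bottle reach room temperature before opening. Dilute into medium just before use and discard leftovers. If galectin puncta weaken at your usual dose, make fresh stock.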